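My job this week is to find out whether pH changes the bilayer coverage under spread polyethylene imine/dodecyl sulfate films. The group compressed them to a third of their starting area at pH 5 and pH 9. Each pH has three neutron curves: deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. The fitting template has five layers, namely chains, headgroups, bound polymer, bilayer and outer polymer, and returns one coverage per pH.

That template assumes swapping isotopes leaves the patches alone, and I can't count on it. The first two contrasts could agree on something like 40% while the third shows none. If I force a single value, I might mistake a poor compromise for a pH effect.

I'll simulate first, sweeping each contrast from zero to well past the likely coverage. For deuterated surfactant on D2O, my starting model has only the top three layers. Both the bilayer and the outer polymer come out.

Why both? I get each layer's scattering length density by summing volume fraction times component value, allowing for proton exchange. A 40% deuterated bilayer sits only about 0.15 × 10⁻⁶ Å⁻² from D2O, whereas 60% polymer sits about 2.5 × 10⁻⁶ Å⁻² away. Leaving the outer polymer in would leave most of the patch signal.

Within each pH, I'll link the top three layers across contrasts and hold chains and headgroups equimolar. The bottom two keep linked thicknesses, but their volume fractions float per curve with a lower bound of zero. I'll run the fully linked version alongside and prefer it unless unlinking clearly helps. I mustn't bend the bound polymer around an awkward curve before making that comparison.

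Then I'll total the surfactant using Γ = Σφd/(N_A V), where φ is its fraction in a layer, d is the thickness, N_A is Avogadro's number and V is its molecular volume. This should match the air-contrast-matched measurement over Q = 0.01–0.03 Å⁻¹. Anything above a full monolayer, about 4.2 μmol/m², supports patches in that composition, but doesn't establish them on D2O.

If the contrasts separate, I'll compare pH values within each one, writing any zero as "no extended structures resolved." The bilayer could be hiding, I could have misplaced polymer, or that film could simply be unusual. Since no isotope mechanism has been proven, I'll ask for fresh films and ellipsometry on all three compositions.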